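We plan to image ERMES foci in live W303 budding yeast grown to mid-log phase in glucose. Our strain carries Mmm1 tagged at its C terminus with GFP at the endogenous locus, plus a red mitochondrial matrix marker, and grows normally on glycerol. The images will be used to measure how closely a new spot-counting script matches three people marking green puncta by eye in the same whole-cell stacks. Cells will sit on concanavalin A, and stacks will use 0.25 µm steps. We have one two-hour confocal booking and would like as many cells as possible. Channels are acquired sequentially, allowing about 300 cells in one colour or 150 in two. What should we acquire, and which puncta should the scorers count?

The quantity being measured is agreement between a script and three people looking at the same green stacks. Whether each spot is a true ER–mitochondrion contact does not enter that comparison, so the red channel has to offer something else to justify halving the sample.

The GFP tag could disturb Mmm1, but normal growth on glycerol argues against serious loss of function, and a slightly altered number of foci would be presented equally to script and scorers. The red matrix protein will be present whether or not it is imaged, and some red proteins emit a little green. That would probably appear as faint tubules, which are a fair background for a spot counter to handle.

Glucose represses mitochondrial development, giving a simpler network, but ERMES foci should remain distinct. Concanavalin A binds the wall and can stress cells over time, although that matters little here. It does not stop organelles moving, so a focus could smear between slices. Both kinds of counter would see the same smear, and a second colour would only lengthen acquisition. The 0.25 µm steps cost some bleaching, but should show each focus in neighbouring planes, which helps distinguish it from noise.

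Many W303 strains carry ade2-1 and accumulate fluorescent vacuolar pigment when adenine runs short. This should be modest at mid-log phase and is easily prevented. Red overlap could exclude the occasional stray spot, but scorers using it would be applying information that the script lacks.

I would acquire green-only, whole-cell stacks of about 300 cells. The scorers should independently mark every distinct green punctum above local background, once across adjacent planes, without regard to mitochondrial position and without seeing the script's output. My two precautions are to supplement the medium with adenine and to inspect the first stack for adequate, unsaturated signal through to the last slice. I am confident this is the best use of the booking, with the result described as agreement on counting Mmm1-GFP puncta.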